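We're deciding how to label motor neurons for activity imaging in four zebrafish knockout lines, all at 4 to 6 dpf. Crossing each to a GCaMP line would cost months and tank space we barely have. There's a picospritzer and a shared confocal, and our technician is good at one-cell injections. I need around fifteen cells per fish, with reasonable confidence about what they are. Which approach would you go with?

I'd bathe skinned larvae in Calcium Green-1 AM. It needs no crosses and labels most local motor neurons, probably through their axons, with few other cells, so fifteen is realistic.

1. Dissolve 50 µg in 20 µl of 20% Pluronic F-127 in DMSO and dilute 1:50 in Ringer's.
2. Under tricaine, peel the midbody skin on both sides, leaving the muscle and its axons intact.
3. Bathe for a full hour in the dark, then wash well.
4. Paralyze with α-bungarotoxin, mount sideways in agarose, and image without tricaine at 5 to 10 Hz.
5. Compare with siblings, genotype afterward, and treat each fish as one replicate.

Pilot one clutch first. Selectivity may vary, so if you can borrow larvae with GFP motor neurons, check overlap using red Rhod-2 AM.

For firmer identity, have your technician inject 100 to 150 one-cell embryos per line with about 1 nl containing 15 to 25 pg of Tol2 mnx1:GCaMP6s plasmid and 25 pg of transposase mRNA. Screen at 2 to 3 dpf, ideally with a coexpressed red marker, and confirm axons leaving the cord in a z-stack, since mnx1 also labels some interneurons. If expression is weak, coinjecting mnx1:Gal4 and UAS:GCaMP6s usually gives brighter cells.

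Alternatively, inject 20 to 25% Calcium Green dextran into muscle with the picospritzer a day before imaging. That identifies motor neurons well, but injures their axons. Either dye method could bias sampling if a knockout affects axon growth, so compare labeled cell counts between genotypes.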